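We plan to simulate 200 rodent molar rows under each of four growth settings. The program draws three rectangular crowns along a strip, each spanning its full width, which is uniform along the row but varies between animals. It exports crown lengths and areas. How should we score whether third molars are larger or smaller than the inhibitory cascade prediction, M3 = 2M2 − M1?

Two reasonable measures are available, and an interval based on either leaves out any effect of choosing it. Such omissions can make a label look falsely secure. In lifespan research, a highly significant finding of "slower aging" can disappear in another cohort, probably in part because husbandry changes.

In real molars, length and area can put the third tooth on opposite sides of the prediction. For that to happen, however, width or outline shape must change along the row. These crowns are rectangles sharing one width, so each area is a length multiplied by the same number. That number cancels from D = (M3 − 2M2 + M1)/M1, however much it differs between animals.

One measure is therefore enough. Calculate D from the lengths, bootstrap a 95% interval for its mean under each setting, and read an interval above zero as larger than predicted, or one below zero as smaller.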